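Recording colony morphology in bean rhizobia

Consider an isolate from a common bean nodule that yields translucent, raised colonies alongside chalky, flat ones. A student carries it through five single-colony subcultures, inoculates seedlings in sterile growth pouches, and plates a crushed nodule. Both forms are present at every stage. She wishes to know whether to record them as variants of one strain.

Persistence cannot settle this question, since two bacteria may remain partners within a colony and within a nodule. She should assume a possible mixture and vortex a single colony at full speed for five minutes in buffer containing sodium deoxycholate. Because the procedure is not well validated, she needs a dilute concentration series and a detergent-free control to find conditions both forms tolerate. After growing dilution plates for a week or more, she should subculture and fingerprint each form. Distinct lines that breed true are separate strains, whereas genetically matched forms that keep regenerating each other suggest dimorphism.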